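Put a short DNA repeat before a reporter gene, and a mutant of the cancer protein EWS/FLI may barely switch it on, although the unmutated protein does. Leave that repeat inside its natural promoter, and the mutant works, possibly helped by factors bound nearby.

Now take two synaptic proteins, gephyrin and collybistin. In plain buffer, gephyrin trimers and collybistin leave a sizing column separately. Add brain lipids and they assemble, probably through a gephyrin self-contact that trimers otherwise suppress. Both times, stripping away the surroundings hides a real ability.

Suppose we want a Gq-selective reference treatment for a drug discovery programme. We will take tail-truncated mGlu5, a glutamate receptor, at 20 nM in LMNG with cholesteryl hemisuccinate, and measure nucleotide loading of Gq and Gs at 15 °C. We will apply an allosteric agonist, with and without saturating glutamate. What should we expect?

Our receptor has also lost its surroundings, and an interaction that leans on them can fail while sturdier ones carry on. LMNG is a detergent, so its micelle is our bare repeat, our plain buffer.

The analogy can't tell you which response will suffer. That is a particular fact about mGlu5: with at least one allosteric agonist, both G proteins respond, but adding glutamate strengthens Gq activation and abolishes Gs activation. You would think you had your reference. Yet in lipid the same pair activates Gs, possibly because the receptor's active states are balanced differently there.

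So detergent can remove one response under one ligand condition while everything else works. Repeat the comparison in lipid discs, using 12% bicelles of DMPC:CHAPSO at 2.8:1, against their own ligand-free baseline. Call the treatment selective only if Gs stays silent there and in cells.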